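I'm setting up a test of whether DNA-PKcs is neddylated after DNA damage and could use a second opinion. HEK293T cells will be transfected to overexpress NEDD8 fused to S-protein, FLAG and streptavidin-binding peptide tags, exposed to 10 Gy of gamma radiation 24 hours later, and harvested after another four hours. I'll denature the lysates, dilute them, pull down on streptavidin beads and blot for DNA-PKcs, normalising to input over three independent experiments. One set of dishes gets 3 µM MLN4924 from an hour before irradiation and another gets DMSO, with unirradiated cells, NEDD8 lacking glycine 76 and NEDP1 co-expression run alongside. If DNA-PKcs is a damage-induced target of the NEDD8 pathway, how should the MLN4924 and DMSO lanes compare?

If I imagine this ending in a false claim, my first suspect is NEDD8 overexpression. Excess NEDD8 can be activated by the ubiquitin E1 and attached to ubiquitin substrates. That would require glycine 76, could increase after damage, and might be reversed by NEDP1, so those controls could all look convincing. It is a realistic possibility in HEK293T cells, but the inhibitor comparison addresses it. At 3 µM, MLN4924 should shut down the NEDD8 E1 while largely sparing cellular ubiquitin activation, so this artefact would mostly persist.

Could a true target also appear resistant? Conjugates formed before treatment might linger, since the drug only blocks new attachment. However, an hour is ample to inhibit the enzyme before irradiation, and five hours allows substantial turnover. Leftover conjugates could supply a baseline, but not the damage-induced increase.

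The step that the controls see least well is whether DNA-PKcs itself carries the NEDD8. Binding to a neddylated partner, such as a cullin, would give the same pattern throughout. That would require the complex to survive denaturation or re-form on dilution, which I think unlikely after thorough heating in SDS and stringent washing.

I therefore expect a clear DNA-PKcs band in the irradiated DMSO pull-down and a much weaker or absent one with MLN4924, at or below roughly the unirradiated level, with similar inputs. Loss of neddylated cullins would confirm that the drug worked. An undiminished DNA-PKcs band despite that loss would point to the overexpression artefact.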